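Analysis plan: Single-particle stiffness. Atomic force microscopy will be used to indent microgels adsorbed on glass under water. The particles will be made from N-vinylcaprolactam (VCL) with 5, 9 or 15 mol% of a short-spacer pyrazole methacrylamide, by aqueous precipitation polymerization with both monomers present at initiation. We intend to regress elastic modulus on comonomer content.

The regression requires measured contents, because this synthesis incorporates such methacrylamides at up to roughly double their feed share, and at worst yields VCL-free spheres at 15 mol%.

We will record proton NMR spectra of dialyzed, dried particles (m grams) in deuterated chloroform with weighed benzyl benzoate. Comonomer moles, n, equal the standard's moles times the comonomer-to-standard ratio of per-proton integrals. With comonomer molar mass M, and ignoring crosslinker, the fraction is n/[n + (m − nM)/139.2].

If it exceeds the feed, we will rebuild the series with BPMA-L, a long-spacer pyrazole methacrylate that tracks feed at 5–15 mol%.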